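When a response needs only a small share of the activity available, most of that activity can vanish before the response changes. Take a bacterial sensor kinase, an enzyme that switches genes through a signalling relay. Mutate it so that it works poorly, and its reporter gene may behave perfectly. You discover the damage by purifying the enzyme and timing its self-phosphorylation.

Or take platelets spreading on coated glass. Mildly inhibit their motor protein, myosin, and their pulling force drops sharply, yet their outlines hardly alter. Probably very little myosin is needed to build a normal shape. Both observers are watching something too easily achieved.

Now try a prediction.

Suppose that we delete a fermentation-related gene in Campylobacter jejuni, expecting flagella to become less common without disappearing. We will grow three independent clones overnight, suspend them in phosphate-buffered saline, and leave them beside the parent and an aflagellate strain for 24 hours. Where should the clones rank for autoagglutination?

Notice that we want to detect an intermediate state through a downstream consequence. If that consequence is already complete at modest activity, the intermediate joins the normal group. Flagella stand where kinase activity and myosin stood, and the cleared tube is our reporter or cell outline. So the clones may well rank with the parent, probably because their remaining flagella suffice. The aflagellate strain will stay cloudy, tempting us to trust an assay that has proved only that it detects total loss.

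We needn't purify anything here. We can change the liquid. Mueller-Hinton broth with 0.002% Tween-20 can bring out a partial defect invisible in saline or plain broth. That is an empirical starting point, and its mechanism is untested. Prepare 5 mL at OD600 1.0, measure the top millilitre, and leave the rest undisturbed at room temperature. Sample the top again at 24 hours, since waiting until 48 can erase the distinction.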